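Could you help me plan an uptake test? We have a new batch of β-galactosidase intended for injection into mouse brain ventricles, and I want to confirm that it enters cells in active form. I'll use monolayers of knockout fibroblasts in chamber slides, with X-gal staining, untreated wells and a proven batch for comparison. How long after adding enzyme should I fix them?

Most people would worry about the cells' own β-galactosidase, but your knockout line removes that source of color.

The other question is whether a single stopping time could catch a slow process unfinished. Leaves engineered to make bioplastic, for instance, look unproductive if harvested when a fast fluorescent reporter peaks. Your eventual brain experiment has that difficulty: staining is mainly around vessels for the first day and takes about 48 hours to appear in hippocampal neurons, so an early sample mimics failed delivery.

That error requires a target slower than the system that supplied the schedule. Your targets are fibroblasts in direct contact with the medium, the very cells known to stain within three hours. Use the ordinary three-hour exposure, then wash, fix and stain all the wells together. Judge the new batch against the proven one at that time.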